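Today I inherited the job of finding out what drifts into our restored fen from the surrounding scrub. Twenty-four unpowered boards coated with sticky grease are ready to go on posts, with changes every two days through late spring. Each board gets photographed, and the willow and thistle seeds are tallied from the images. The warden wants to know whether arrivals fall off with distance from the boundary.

My priority is to replicate distance properly, so I will lay out six well-separated transects with boards at the same four distances along each. A single line could merely reflect one nearby willow.

Does the grease need rethinking? It would if I were extracting trace airborne DNA, because sticky collectors can give short species lists or messy amplification, and I would have to select the surface and kit together. But my data come from photographs. Nothing enters a lysis tube, and I need the coating to stop plumed seeds blowing away again. The boards can go out as they are.

I will set them level at one height, change them all on the same day, and include a label and ruler in every picture. Any board that is flooded or clogged with fluff gets flagged. For each seed type, I will divide the tally by board area and days exposed, then plot that rate against distance for every transect. Repeat visits to a post are repeated measures, so my replication stays at six transects.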